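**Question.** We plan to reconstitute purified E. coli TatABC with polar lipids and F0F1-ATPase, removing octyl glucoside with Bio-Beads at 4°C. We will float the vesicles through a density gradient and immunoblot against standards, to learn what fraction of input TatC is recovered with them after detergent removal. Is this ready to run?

**Best answer.** Many would worry about free aggregates being counted with the vesicles, but flotation leaves those behind.

More interesting is that you use a pared-down mixture, where function can suffer for want of native surroundings. Antibodies, for example, promote engulfment of protein-coated beads less potently than of live malaria parasites, possibly because beads lack the dense natural coat. Your mixture lacks the glycolipid MPIase, and would show essentially no transport of precursor into a protease-protected space unless that were fused in with diacylglycerol, at about 5% each.

That can mislead only when the answer depends on activity. You are measuring recovery at a step that precedes any such fusion, and idle TatC counts fully on a blot. Go ahead, keep the signals within the standards' linear range, and divide floated TatC by input.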